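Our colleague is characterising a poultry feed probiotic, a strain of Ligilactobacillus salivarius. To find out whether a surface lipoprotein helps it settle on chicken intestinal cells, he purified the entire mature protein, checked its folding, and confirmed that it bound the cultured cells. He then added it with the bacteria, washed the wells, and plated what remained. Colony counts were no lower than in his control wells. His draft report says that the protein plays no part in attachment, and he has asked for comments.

Withhold that conclusion until the assay has been run with a competitor shown to bind chicken cells and not the probiotic. The folding and cell-binding checks leave the second requirement untested. An entire lipoprotein can settle back onto bacteria and anchor them to the cells, sometimes raising attachment tenfold or more. His colony counts could therefore reflect bacteria gained by anchoring as well as bacteria lost to competition. Simply raising the dose could make matters worse.

The revision should proceed as follows.

1. Incubate the tagged protein with intact bacteria and, separately, with chicken cells. Read both by flow cytometry against antibody-only samples. How common bridging is across strains is unknown, so this check decides the matter for his. If the bacteria are negative, he can keep the protein and examine dose and redundant adhesins.
2. If both are positive, locate the ligand-binding domain on a predicted structure and produce it alone, beginning by cutting away the N-terminal region.
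3. Repeat both binding tests. This is the essential check: cell binding must persist, and bacterial binding must disappear into the background. Faint residual binding warrants new boundaries.
4. Put the shortened protein, the entire protein and an irrelevant protein on the same plate, with bacteria, for one hour. Begin with 0.1–10 µg/ml and extend the range if the shortened form has not saturated the cells.
5. Wash and plate, then divide recovered bacteria per chicken cell by the irrelevant-protein figure to get R. Report 100 × (1 − R) as percent inhibition.

If the shortened form lowers attachment while the entire form raises it, the evidence favours an adhesin whose effect was concealed by bridging. Deletion and complementation, where possible, would distinguish it from paralogs using the same sites. If a verified, saturating fragment does nothing, he should report that other adhesins appear sufficient on these cells and test another line.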